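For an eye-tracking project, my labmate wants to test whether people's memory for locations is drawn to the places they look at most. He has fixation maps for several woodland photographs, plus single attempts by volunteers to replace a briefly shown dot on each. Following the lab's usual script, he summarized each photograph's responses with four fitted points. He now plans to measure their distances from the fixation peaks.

Measure each photograph's full memory density by serial reproduction, and compare that with the fixation map. Four fitted points describe natural scenes poorly. They can omit attractors or fall between neighboring ones, making gaze and memory seem unrelated even where they agree. Pinning the points to four prominent corners would leave their number just as arbitrary.

He should launch around 500 chains per photograph from uniform positions, with one second of viewing, one second of delay and a random displacement of the image before the response. Each answer is then shown to another person, so that weak common biases compound. About 20 passes is a reasonable budget, provided the distribution has stopped changing by then.

For scenes, a Gaussian kernel near 0.04 of image size turns the last responses into a map. He should expect graded concentrations around edges and vertices, and keep that detail by correlating the two maps across a common grid. Repeating the comparison with other kernel widths and with each half of the chains will show how stable it is. Fixations should come from a matching viewing period, since exposure, like smoothing, affects how many regions appear. The conclusion will apply to groups remembering single dots over seconds.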